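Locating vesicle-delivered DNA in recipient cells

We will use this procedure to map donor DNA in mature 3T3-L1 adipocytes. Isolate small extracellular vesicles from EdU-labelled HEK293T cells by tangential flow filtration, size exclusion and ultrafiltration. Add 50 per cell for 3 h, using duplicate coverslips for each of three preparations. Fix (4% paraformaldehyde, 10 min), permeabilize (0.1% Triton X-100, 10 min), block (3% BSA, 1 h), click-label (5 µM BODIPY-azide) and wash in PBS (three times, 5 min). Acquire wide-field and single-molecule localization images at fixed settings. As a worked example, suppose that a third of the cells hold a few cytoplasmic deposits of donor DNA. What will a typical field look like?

BODIPY is lipophilic, and mature adipocytes are packed with lipid droplets, which will take up the azide without any click reaction. Brief Triton treatment leaves much of that lipid in place, and neither BSA blocking nor PBS washes will keep it free of dye. Fifty vesicles per cell supply very little EdU by comparison. A typical field will therefore show bright, round droplets in nearly every adipocyte, swamping real deposits and spoiling single-molecule localization, while the smallest droplets mimic DNA puncta. The positive third will not be identifiable. Switch to a water-soluble dye such as Alexa Fluor 647 azide, and set the background using cells given EdU-free vesicles.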